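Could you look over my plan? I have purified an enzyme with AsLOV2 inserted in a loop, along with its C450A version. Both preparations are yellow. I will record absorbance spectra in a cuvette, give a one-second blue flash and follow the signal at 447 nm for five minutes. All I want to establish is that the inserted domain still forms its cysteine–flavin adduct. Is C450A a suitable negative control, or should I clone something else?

C450A is suitable, so go ahead. Cysteine mutants can mislead when they stand in for the dark state in cells whose output builds up over hours of light. They may still signal there, which makes Q513L the better first choice. You are measuring the adduct itself after one flash, and C450A lacks the cysteine needed to make it.

1. Blank against buffer, dark-adapt both proteins and match their flavin absorbance.
2. Record each dark spectrum, apply the same flash and immediately record again.
3. Look for loss of the 447 nm band and a rise near 390 nm in the parent, followed by recovery in darkness.
4. Confirm that C450A lacks this signature.

Q513L would be the wrong negative control for your question, since it retains the cysteine and can still form the adduct. If you later move to overnight cellular assays, test your control there in both light and darkness, because experience with these mutants is mixed across labs.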